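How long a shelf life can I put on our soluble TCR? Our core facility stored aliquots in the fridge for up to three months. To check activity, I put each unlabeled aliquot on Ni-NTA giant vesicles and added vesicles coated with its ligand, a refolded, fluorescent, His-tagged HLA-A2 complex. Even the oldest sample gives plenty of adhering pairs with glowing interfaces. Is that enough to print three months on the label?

The usual reading is that glowing interfaces mean active receptor, but your assay could pass with no TCR in the tube. Refolded, dye-labeled class I complexes can themselves join Ni-NTA vesicles and concentrate between them. Those pairs would look the same however far your TCR had decayed.

Start by imaging the HLA vesicles alone, at exactly your assay loading. Subtract background and take R = I(interface) / [I(free A) + I(free B)], using mean intensities. Two overlapping coats give 1, and self-binding gives more. A lipid dye and CD2-only vesicles should both sit near 1, while CD2 mixed with CD58 provides a positive control.

Next, retest the aliquots with a second-color lipid dye in the TCR vesicles. Keep HLA–HLA pairs in their own column, and base the expiry date on how HLA–TCR pairs compare with those made using fresh receptor. Use at least three preparations.

The effect is documented by just one laboratory and its cause is unsettled, so check every HLA batch. A self-binding batch can still be perfectly usable.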